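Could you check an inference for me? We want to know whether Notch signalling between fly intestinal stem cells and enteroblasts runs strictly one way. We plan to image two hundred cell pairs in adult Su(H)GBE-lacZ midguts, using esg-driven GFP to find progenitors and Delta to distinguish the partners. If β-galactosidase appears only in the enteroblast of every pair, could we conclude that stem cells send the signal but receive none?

You could conclude that signalling is unequal, but no more. Your claim of absence would rest on an assay known for its performance in the stronger partner. When responses differ in size, a threshold lying between them makes a graded difference look absolute.

Microbiologists meet something similar in Chlamydia. Removing tryptophan from the medium turns on starvation genes, but can leave a second effect, the loss of downstream transcript, unseen, probably because it requires more severe starvation. The first response cannot validate a negative for the second.

Likewise, your enteroblasts can't vouch for the blank cells beside them. Two hundred pairs would repeat the same underestimate and make an all-or-none model look secure.

Stem cells actually have low Notch activity, which escapes Su(H)GBE-lacZ but shows with E(spl)mβ-lacZ. Measure both partners with mβ against reporter-free guts, expecting much brighter enteroblasts. Check that up to a week of adult-restricted Notch RNAi abolishes the stem cell signal. Because knockdown also removes the bright enteroblasts, exclude spillover by confirming that normal stem cells with no bright neighbour carry signal too.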